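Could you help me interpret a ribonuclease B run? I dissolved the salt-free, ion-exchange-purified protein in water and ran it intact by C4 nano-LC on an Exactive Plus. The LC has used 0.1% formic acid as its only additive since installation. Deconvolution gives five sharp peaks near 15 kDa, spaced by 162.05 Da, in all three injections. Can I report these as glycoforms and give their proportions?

Yes, go ahead. False glycoforms are a concern when trifluoroacetic acid is present, because it clings to proteins in steps of 113.993 Da and may need collision-cell activation to remove. Your system uses only formic acid, so there is no reason to change the acquisition.

Your spacing matches one hexose, as expected for this protein's high-mannose series. Subtract the polypeptide mass, allowing for disulfides, and match the remainders to proposed compositions. Divide each peak's intensity by the total for all five, then report the mean and standard deviation across injections.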